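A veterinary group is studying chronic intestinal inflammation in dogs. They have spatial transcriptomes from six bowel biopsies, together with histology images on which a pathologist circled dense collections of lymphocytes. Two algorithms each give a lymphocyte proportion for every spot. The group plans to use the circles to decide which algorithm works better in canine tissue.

1. What is the usual scoring rule, and why can it mislead?

Circled spots count as positive and all others as negative. Pathologists can overlook whole infiltrates, so the algorithm that detects them may lose.

2. What should precede scoring?

Pool both algorithms' high-scoring uncircled spots. Shuffle their image crops with equally many random spots and some circled ones. Have another pathologist grade infiltration, blind to group and prediction.

3. How are the grades interpreted?

Disputed spots grading above random ones, and like circled ones, indicate missing circles. Grades like those of random spots suggest algorithm error.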